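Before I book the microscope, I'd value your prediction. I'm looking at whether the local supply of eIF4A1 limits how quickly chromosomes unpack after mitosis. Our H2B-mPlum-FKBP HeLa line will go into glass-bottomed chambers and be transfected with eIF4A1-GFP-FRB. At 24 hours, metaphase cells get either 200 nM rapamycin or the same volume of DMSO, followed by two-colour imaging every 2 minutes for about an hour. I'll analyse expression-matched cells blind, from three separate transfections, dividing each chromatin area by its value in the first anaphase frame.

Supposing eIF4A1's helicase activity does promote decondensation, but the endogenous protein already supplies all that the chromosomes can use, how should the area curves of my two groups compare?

Rapamycin should bring your fusion onto the chromosomes within minutes, raising the local eIF4A1 concentration. If the endogenous protein already provides all the activity they can use, another step sets the pace, so any separation between the curves would have to come from the manipulation itself.

One possibility is that loading a bulky protein onto H2B swells the chromatin regardless of helicase activity. However, tagged H2B is usually a minority of the total, and both groups already carry mPlum-FKBP. Your normalisation also cancels any constant proportional swelling. The extra bulk would have to change the fold expansion after anaphase appreciably, which is possible at very heavy loading but unlikely at moderate expression.

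Rapamycin also inhibits mTORC1, and DMSO doesn't control for that. Its effect on translation within an hour is partial, though, and decondensation runs mainly on existing proteins, driven by CDK1 inactivation and dephosphorylation. Effects on cell size take much longer, so I wouldn't expect a visible shift here.

I predict that the two curves will essentially overlap. Both will start at 1, perhaps dip in late anaphase, and then rise with the same timing and slope to a similar normalised area. Check in the GFP channel that recruitment has occurred by anaphase onset, since that makes the lack of a difference interpretable. Overlap would mean that extra tethered eIF4A1 doesn't accelerate unpacking, which is fully compatible with the endogenous helicase promoting it.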